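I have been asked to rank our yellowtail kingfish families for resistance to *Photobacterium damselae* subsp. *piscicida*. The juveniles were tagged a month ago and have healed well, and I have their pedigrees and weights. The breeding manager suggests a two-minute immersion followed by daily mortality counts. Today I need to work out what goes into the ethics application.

I cannot rank families if nearly everyone survives. With skin intact, even 10⁷ CFU/mL will probably produce only scattered deaths, so titration alone is a poor bet. I will request approval to anesthetize each fish and cut its tail by 1–2 mm immediately before immersion. Deaths should then track dose. That rests on little evidence, so I will first try 10⁴–10⁷ CFU/mL, aiming for 60–80% mortality. Families can be mixed, since spread to uninjured fish is rare, with cut, unexposed controls as a check. My ranking may miss resistance residing in the skin.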